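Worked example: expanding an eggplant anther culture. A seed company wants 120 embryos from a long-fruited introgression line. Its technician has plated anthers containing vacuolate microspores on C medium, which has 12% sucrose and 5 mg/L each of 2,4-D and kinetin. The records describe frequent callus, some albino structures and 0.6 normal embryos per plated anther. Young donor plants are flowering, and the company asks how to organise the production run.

Before enlarging a culture, establish what it actually produces. Some eggplant genotypes form only callus on C medium, however many anthers are plated. Those deserve a test on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside, which can give direct embryos. The present line already supplies normal embryos at a useful rate. Callus alongside them is no reason to change, and production should proceed on C medium.

1. Calculate the batch as target embryos divided by normal embryos per plated anther. Here, 120 divided by 0.6 gives 200 anthers. Albino and abnormal structures stay out of the yield, and a few spare dishes will cover contamination.
2. Confirm under the microscope that the anther length used previously still corresponds to mostly vacuolate microspores. Collect buds of that size from the young donors.
3. Repeat any bud pretreatment used before, surface-sterilise, and place the anthers concave side down on C medium. The yield estimate applies only if handling stays the same.
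4. Apply the usual eight days at 35 °C in darkness, followed by 25 °C with 16 hours of diffuse light each day.
5. When induction is complete, subculture at 15-day intervals on R medium, consisting of 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
6. Record embryos and callus independently. Discount somatic callus from the severed filament, and section doubtful globular structures.
7. Transfer cotyledonary embryos to hormone-free medium, then acclimatise the seedlings. Losses can exceed half, so the company should confirm that its target refers to embryos rather than plants.
8. Determine ploidy by flow cytometry and examine markers that are heterozygous in the donor. Spontaneously doubled haploids should show under about 5% heterozygosity, whereas somatic regenerants keep the donor's pattern.

The yield should be checked again as the first production dishes mature, since donor condition can shift it.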